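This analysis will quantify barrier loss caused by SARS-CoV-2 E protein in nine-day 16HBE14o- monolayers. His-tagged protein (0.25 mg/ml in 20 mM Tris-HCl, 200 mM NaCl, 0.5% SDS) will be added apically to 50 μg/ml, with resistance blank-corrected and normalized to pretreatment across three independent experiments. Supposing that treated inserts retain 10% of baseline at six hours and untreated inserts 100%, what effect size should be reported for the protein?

No effect size can be assigned to the protein, because the 90% loss belongs to the whole preparation. Reaching 50 μg/ml means only a fivefold dilution of the stock. The resulting 4 mM Tris and 40 mM NaCl replace part of the medium and should do little, but the accompanying 0.1% SDS, roughly 3.5 mM, is enough to lyse cells and collapse resistance by itself. Untreated inserts do not control for this.

The protein will therefore be exchanged into a cell-compatible formulation and compared with identically processed vehicle, with LDH release measured alongside. Matching the SDS alone would probably destroy both monolayers. Only the loss beyond a tolerated vehicle will be reported.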